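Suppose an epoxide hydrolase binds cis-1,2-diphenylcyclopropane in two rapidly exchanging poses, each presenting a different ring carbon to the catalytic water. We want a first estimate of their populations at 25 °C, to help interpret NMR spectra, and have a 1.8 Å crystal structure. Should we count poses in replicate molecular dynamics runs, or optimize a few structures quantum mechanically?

Counting poses near phenyl-bearing carbons resembles a risky practice, that of judging a process by its opening stage. Such a judgment fails when a later stage makes new demands. In diaryl epoxide hydrolysis, near-attack counts predict the major enantiomer no better than chance, apparently because crowding and ring alignment become decisive only in the transition state.

That failure requires a reaction. This ligand is a hydrocarbon, with no epoxide oxygen to act as a leaving group, and the populations of its bound poses are themselves the quantity wanted.

Use molecular dynamics, which samples thermal motion. Discard the equilibration period, assign each remaining frame to a pose, and report the two fractions with their spread between runs.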